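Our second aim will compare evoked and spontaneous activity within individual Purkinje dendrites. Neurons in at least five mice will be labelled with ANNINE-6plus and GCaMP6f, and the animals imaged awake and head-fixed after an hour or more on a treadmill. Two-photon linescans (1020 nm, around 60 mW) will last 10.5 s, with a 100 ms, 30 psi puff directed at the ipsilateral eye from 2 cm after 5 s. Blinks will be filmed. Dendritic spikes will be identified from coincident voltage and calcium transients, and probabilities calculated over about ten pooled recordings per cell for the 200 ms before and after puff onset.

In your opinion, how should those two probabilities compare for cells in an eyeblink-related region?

Climbing fibres fire spontaneously at roughly 1 to 1.5 Hz, giving about a 0.2 to 0.3 chance of a dendritic complex spike in 200 ms. An eye puff strongly drives those serving eyeblink regions, with a latency of a few tens of milliseconds, comfortably inside your window even allowing for tubing delay. GCaMP6f decays over a few hundred milliseconds, but the voltage signal separates closely spaced events.

Habituation could make later trials dilute the pooled response. However, ten puffs is a short series, and 30 psi from 2 cm should remain aversive. If the chance of evoking a spike began at roughly 0.6 and halved by the last trial, it would still average about 0.45, well above baseline even before adding spontaneous events. Erasing the difference would require almost complete loss within the first few trials, which is unlikely, and your films will show whether blinks weaken. Bleaching is also unlikely to matter, since exposure totals only about 105 s and the two windows are adjacent.

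I expect a clearly higher probability after the puff, roughly 0.5 to 0.8 against 0.2 to 0.3 before it, or a two- to threefold increase, with some individual cells responding weakly.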